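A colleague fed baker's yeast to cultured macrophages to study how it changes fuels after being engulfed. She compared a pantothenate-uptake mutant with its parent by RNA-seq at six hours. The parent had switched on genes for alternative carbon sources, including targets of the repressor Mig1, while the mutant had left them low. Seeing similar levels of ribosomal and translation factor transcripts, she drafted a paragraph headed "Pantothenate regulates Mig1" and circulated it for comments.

Ask the engulfed yeast to induce an unrelated gene before claiming anything about Mig1. A mutant that has become quiescent will miss every program its parent starts, and the largest program will look selectively repressed. The translation transcripts cannot settle this, because their share of the RNA can hold steady after synthesis has stalled.

Put an estradiol-inducible fluorescent reporter into both strains and confirm that each responds in medium. A constitutive marker will not serve, as it carries over protein made before engulfment. Find the shortest pulse that clearly separates the engulfed parent from vehicle. Apply it to one set of wells soon after uptake and to another at six hours, each with vehicle controls. The early set establishes that inducer reaches the mutant and that the reporter works there.

Identify all yeast with a separate stain, set the threshold from vehicle wells, and divide positive cells by total cells in each biological replicate. Judge the mutant against the parent at the same hour, since responders may be a minority in both. Plate parallel wells, because killed yeast are dark too.

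If viable mutants respond early and fail later, conclude that they have become quiescent. If they still respond, pursue specific regulation or a difference in their surroundings. If the parent fails, the assay has told you nothing.

Follow with two checks. Delete MIG1 in both backgrounds and measure a target such as SUC2 in glucose medium and in macrophages. A double mutant that is derepressed in medium yet stays low after engulfment clears Mig1 of responsibility. Then supply extra pantothenate and, separately, restore the transporter, looking for recovery of expression and growth. Recovery implicates shortage without proving a regulatory link.

This behavior is documented for one bacterial species in macrophages, so in yeast it is only a possibility to test. For now, the heading should report reduced expression alone.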